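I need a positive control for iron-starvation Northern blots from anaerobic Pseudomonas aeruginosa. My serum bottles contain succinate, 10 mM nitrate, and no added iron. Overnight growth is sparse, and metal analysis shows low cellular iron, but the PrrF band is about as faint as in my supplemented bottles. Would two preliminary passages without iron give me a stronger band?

Such blots arise because nitrate-respiring cells denied iron nearly stop growing while scarcely inducing PrrF or pvdS. Low iron content therefore does not establish a response, and pre-starvation is unlikely to help. Use the Fe(II)-binding protein calprotectin, which permits growth and strong induction. Add 10 µM to metal-replete medium containing 5 µM Fe(II) and 1 mM calcium, alongside a buffer control. Inoculate well-fed cells and harvest after about 8 hours at 37°C. Other groups' results vary, so verify that PrrF and viable counts both increase.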